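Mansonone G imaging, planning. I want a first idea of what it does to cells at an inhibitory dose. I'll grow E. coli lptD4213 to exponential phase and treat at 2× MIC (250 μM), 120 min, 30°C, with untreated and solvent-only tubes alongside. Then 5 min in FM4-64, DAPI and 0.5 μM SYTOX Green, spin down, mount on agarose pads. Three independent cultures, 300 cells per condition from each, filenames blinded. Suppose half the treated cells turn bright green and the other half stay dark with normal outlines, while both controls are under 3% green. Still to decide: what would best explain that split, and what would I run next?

SYTOX Green works in ordinary bacteria because an intact cytoplasmic membrane excludes it and there is nucleic acid inside to bind once it enters. Your mutant's defective envelope could conceivably produce staining by itself, but lptD4213 mainly compromises the outer membrane. Controls under 3% show that the inner membrane still excludes dye through solvent exposure, spinning and mounting. The mutation improves compound access, so the dose may not transfer to wild-type E. coli, but it doesn't account for half the cells turning green.

A coloured quinone could also add fluorescence or absorb it. However, little free compound remains on the pad, and optical interference is unlikely to divide neighbouring cells into bright and dark groups. Green signal over the nucleoid, absent from treated but unstained cells, would settle that.

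Timing matters more. Two hours at twice the MIC allows either direct membrane damage or leakage following another injury, such as quinone redox stress. SYTOX gives a nearly all-or-none signal once the barrier fails, so modest differences in growth state or compound uptake can produce two apparent populations. Dark cells with normal outlines may still be depolarised, arrested or dead.

The best reading is that mansonone G causes loss of inner membrane integrity, with about half the cells having crossed that threshold by 120 minutes. You needn't invoke a resistant subpopulation. Next, I would sample at roughly 5, 15, 30, 60, 120 and 240 minutes at 1×, 2× and 4× MIC, pairing imaging with colony counts after washout. Include polymyxin B as a membrane-active reference and chloramphenicol as a non-lytic one. Staining within minutes that tracks killing would favour direct membrane action, whereas viability falling well before staining would indicate secondary damage. If the green fraction stalls near half, follow washed cells on drug-free pads to see whether the dark ones regrow.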